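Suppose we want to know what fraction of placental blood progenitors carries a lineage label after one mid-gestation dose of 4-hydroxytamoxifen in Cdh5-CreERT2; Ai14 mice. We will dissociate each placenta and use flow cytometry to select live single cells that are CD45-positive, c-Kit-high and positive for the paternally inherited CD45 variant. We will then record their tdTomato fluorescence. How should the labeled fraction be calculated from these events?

Begin with the sources of red cells. This driver labels fetal endothelium and hematopoietic progenitors. With induction at E10.5 and collection at E12.5, it also labels invasive trophoblast, sinusoidal giant cells and the first syncytial layer. The red cells in a placental suspension can therefore be written as R = E + H + T, where the three terms count labeled endothelial, hematopoietic and trophoblast cells.

Trouble arises when redness is used to decide what a cell is. Calling all of R endothelium would absorb the other terms, just as calling every red lining in a labyrinth section a fetal vessel would include maternal blood spaces.

Now follow the selection in this experiment. The viability and singlet gates remove dead cells and aggregates. CD45 identifies blood cells, which excludes E and T. The paternal variant distinguishes the conceptus's blood cells from the mother's, and high c-Kit selects the progenitor population. Call the number of remaining events N. None of these steps uses tdTomato.

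Next, set the red threshold with the same population from induced Cre-negative littermates, as for any reporter measurement. Let n be the number of the N events that exceed it. Each is a cell identified as a blood progenitor first and found to be labeled afterward.

The labeled fraction is then f = n / N. Trophoblast contributes to neither the numerator nor the denominator, so T could be large or small without changing f. The reason that trophoblast becomes labeled does not enter the calculation either.

The ordinary calculation is thus the right one, with no trophoblast correction or extra tissue staining. Report 100 × n / N as the percentage of labeled progenitors for each placenta, and summarize the values by litter.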